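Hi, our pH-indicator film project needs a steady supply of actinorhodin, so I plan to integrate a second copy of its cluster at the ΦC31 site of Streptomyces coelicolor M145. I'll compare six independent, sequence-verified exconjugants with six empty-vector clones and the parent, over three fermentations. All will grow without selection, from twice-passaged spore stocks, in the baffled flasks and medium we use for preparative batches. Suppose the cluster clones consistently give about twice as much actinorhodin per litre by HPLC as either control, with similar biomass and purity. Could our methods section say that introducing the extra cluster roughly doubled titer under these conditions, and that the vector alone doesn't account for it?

The claim rests on an HPLC peak area converted to actinorhodin per litre, so I need to consider whether that could double without the extra cluster being responsible. Undecylprodigiosin or a pH shift could inflate a crude colour measurement, but chromatography separates the pigments and reads them in a common mobile phase. With similar purity as well, a contaminant supplying half the peak is implausible. More mycelium would also give more product per litre, but biomass is similar.

Could the clones produce more for some other genetic reason? Integration at the ΦC31 site can itself affect antibiotic production, and conjugation can pick out variants. However, the empty-vector clones share the integration site, backbone and handling, and the cluster clones exceed both them and the parent. A spontaneous overproducer might explain one clone, but hardly six independent ones, all in the same group. Tandem integration could make the exact dosage uncertain, though the clones are sequence-verified and the sentence only claims an effect of introducing the cluster.

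Actinorhodin is sensitive to aeration, inoculum and medium batch, so I would distrust a single run. A consistent twofold gap across three fermentations with controls deals with that. Antibiotic stress can't be driving production, since nothing is under selection. Loss of the insert, including by recombination between the duplicated clusters, would tend to shrink the gap, and the result already includes any loss over two passages. The flasks and medium are the preparative ones, so no extrapolation is involved there either.

I see no appreciable risk that the wording overstates such a result. The methods section can say that introducing the extra cluster roughly doubled titer under these conditions and that the vector alone doesn't account for it.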